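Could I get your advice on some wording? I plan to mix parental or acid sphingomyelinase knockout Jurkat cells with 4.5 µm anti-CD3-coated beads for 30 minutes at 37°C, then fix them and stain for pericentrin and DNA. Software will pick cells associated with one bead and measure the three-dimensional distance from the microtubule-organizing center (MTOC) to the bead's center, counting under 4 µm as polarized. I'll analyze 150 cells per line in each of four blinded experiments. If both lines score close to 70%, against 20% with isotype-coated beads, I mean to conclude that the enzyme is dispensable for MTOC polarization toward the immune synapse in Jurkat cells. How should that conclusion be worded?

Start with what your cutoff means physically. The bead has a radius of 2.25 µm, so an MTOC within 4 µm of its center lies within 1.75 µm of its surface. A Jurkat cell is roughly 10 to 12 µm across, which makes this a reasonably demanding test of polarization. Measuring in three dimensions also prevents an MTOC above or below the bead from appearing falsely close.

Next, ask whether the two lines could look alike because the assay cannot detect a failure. Nothing so far shows that the MTOC moved toward the bead. The distance would also shrink if the cell pulled the bead inside, and then even a knockout unable to polarize might pass. Your isotype control shows that proximity depends on anti-CD3, but receptor-driven uptake would depend on it too. With only pericentrin and DNA stained, you have no cell boundary to tell you which happened.

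You might reasonably expect uptake to be rare in a lymphocyte, and no calculation would correct you. Limited experimental evidence indicates, however, that Jurkat cells can engulf these beads efficiently. This is a qualitative observation, so it gives no figure for your samples and does not exclude real polarization. A few z-stacks with a membrane marker would show where your beads sit.

I would write: "Acid sphingomyelinase knockout and parental Jurkat cells showed similar MTOC proximity to anti-CD3 beads at 30 minutes. Bead engulfment was not excluded and could account for short distances." To call the enzyme dispensable for synaptic polarization, first compare the lines on flat stimulatory glass, which they cannot engulf.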